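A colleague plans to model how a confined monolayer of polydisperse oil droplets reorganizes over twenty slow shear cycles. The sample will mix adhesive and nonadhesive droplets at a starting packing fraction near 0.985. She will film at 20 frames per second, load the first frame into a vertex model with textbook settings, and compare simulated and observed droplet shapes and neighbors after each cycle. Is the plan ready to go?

The plan needs a calibration against yielding first. The textbook setting is Princen's rule, which swaps neighbors when the junctions at either end of a contact touch. It reproduces how yield elongation varies with packing, but gets the values wrong. In layers like hers, a flat contact is still visible in the last frame before a swap. That hints at early collapse, although the junctions could be meeting between frames.

She should proceed as follows.

1. Measure the packing fraction φ and droplets per unit area ρ in every movie, including later cycles, because these mixtures compact as shearing continues.

2. Track droplets in quasistatic flow. Plot the reversible fraction, meaning the share of shear carried by shape change, against elongation along the shear direction. Read the yield elongation at 0.5, and check that the curve and measured velocities reproduce the observed shapes.

3. Fit α in ℓ = α√((1−φ)/ρ), the distance between junction centers that triggers a swap, to those elongations. This is the essential change. She should expect about twice the classical value of 2. The fit may hide other faults in the model, and whether it carries over to new data is unknown.

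4. Keep ℓ√ρ under 0.3, where simulations start to fail. At φ = 0.985, that caps α near 2.4, so the best match may be out of reach.

5. Before interpreting the cutoff physically, measure last-frame contact length relative to junction width for a few dozen swaps. Repeat with much faster imaging, then slower flow, to locate the start of rapid collapse. If it precedes touching, the center-to-center distance at onset is the threshold for that speed. If the junctions touch first at her working speed, Princen's rule remains the physical criterion.

She should go ahead with a calibrated α inside the stable range and state how far the simulated yielding remains from her measurements.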